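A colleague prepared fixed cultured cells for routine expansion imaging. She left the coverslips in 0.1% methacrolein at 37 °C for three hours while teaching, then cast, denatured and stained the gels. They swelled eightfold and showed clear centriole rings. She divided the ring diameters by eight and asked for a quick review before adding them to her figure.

These diameters are probably around 40% too low. After three hours in methacrolein, dense structures enlarge only about fivefold although the gel swells normally, so eight is the wrong divisor.

She should repeat with fresh coverslips, keeping the concentration and temperature but ending this separate anchoring step with PBS washes at 7–10 minutes. A timer matters, because both 3 and 20 minutes give smaller rings. The optimum is not widely validated, so she should also divide her new diameters by an independent native value for that marker and confirm a mean near eight.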